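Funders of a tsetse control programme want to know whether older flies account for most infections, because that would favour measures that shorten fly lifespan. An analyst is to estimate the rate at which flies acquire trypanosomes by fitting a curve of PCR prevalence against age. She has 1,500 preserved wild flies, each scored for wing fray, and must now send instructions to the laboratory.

Most people would extract whole flies, but swallowed DNA lifts the entire curve. If flies feed every f days and a small fraction q of meals contains parasites, infected meals arrive at rate q/f. Each stays detectable for w days, making roughly q × w / f positive. Preliminary estimates put w at up to eight days for abdomens and one for heads. Extracting only head plus proboscis therefore cuts this background up to eightfold; compare some paired abdomens as a check. That extract still detects Sodalis, T. vivax, T. congolense and, far oftener than dissection suggests, T. brucei, though it misses midgut-only infections.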